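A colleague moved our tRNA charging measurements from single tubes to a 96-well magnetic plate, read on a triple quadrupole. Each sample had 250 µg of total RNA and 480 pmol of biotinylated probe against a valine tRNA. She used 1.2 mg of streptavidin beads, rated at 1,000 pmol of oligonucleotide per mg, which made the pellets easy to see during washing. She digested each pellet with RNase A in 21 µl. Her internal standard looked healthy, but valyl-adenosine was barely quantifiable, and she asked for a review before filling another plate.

Most people would first add more beads and probe, assuming that tRNA had escaped capture. Her wells, however, already have capacity for two and a half times the probe. Signal also depends on getting product off the beads, and in a digest this small, twice the necessary beads can mean losing more than half of it. Poorer digestion is the suspected reason, though product might also stick or become trapped. Changing the vessel and spectrometer removes none of these possibilities. She should repeat the work as follows.

1. Cut the beads to 1.25 × probe amount ÷ rated capacity, which is 1.25 × 480 ÷ 1,000, or 0.6 mg. This change matters most.
2. In a deep-well plate, incubate the RNA and probe at 50°C for one hour in 500 µl of 2× SSC at pH 4.8. Let it cool, bind to the beads, and wash with the same buffer.
3. Take up each pellet in 10 µl of buffer. Digest for ten minutes at room temperature with 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate, then stop with 2.2 µl of 50% trichloroacetic acid.
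4. Spin the plate, withdraw equal aliquots, and give each the same amount of leucine-enkephalin. Measure the liquid left behind, since pellets carry over differing amounts of wash.
5. Add the 2′ and 3′ peak areas, divide by the standard area, and multiply by total supernatant volume over aliquot volume.
6. Include wells lacking RNase and wells with an unrelated probe. Neither should yield product.

If she still needs sensitivity, she should increase the RNA, expecting a useful but not necessarily proportional gain.

The calculated mass is only a starting point, with little evidence behind it for other beads or tRNAs. Triplicate wells of one RNA preparation at 0.3, 0.6 and 1.2 mg will reveal the smallest pellet that gives close to the best response. That mass and the RNA input should then stay constant across plates.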